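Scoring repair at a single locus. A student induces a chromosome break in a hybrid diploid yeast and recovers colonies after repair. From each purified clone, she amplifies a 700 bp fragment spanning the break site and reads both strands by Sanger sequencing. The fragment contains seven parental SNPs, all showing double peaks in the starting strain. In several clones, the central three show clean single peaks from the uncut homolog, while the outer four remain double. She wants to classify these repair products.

Most people would first score these clones as short gene conversions, and here that reading is correct.

Caution about three-marker tracts belongs to genome-wide searches of diploid short-read data. Such searches examine tens of thousands of sites, and a few misaligned reads or shared miscalls can make neighboring heterozygous markers appear homozygous. In that setting, runs below about ten SNPs are withheld until tetrad analysis or another independent assay supports them.

The student's evidence consists of Sanger traces from one locus chosen in advance. No short-read mapping or genotype caller is involved, and her assay is itself an accepted way to confirm a short tract. The double peaks on both sides also show that both homologs were amplified, so failure to amplify one copy cannot explain the single peaks between them.

She should therefore record a conversion in each of these clones. The distance between the first and last converted SNPs gives the minimum tract length, and the distance between the nearest heterozygous SNPs on either side gives the maximum.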